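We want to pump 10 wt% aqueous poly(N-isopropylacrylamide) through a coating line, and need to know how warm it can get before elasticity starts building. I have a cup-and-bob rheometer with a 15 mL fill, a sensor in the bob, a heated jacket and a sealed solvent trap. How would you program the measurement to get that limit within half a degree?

Most people would ask about water loss first, but the sealed trap covers it.

I'd look at the route the heat takes. When it reaches a thermometer by passing through the specimen, the reading can describe the specimen as it was a little earlier. Your jacket warms the solution, which warms the bob. A 30-second delay would put the reading 1 °C low at 2 °C/min, twice your tolerance, and you would chill the line needlessly. Fast ramps can indeed give low onsets, though this explanation is untested and not every lab sees the effect.

So find the direction on your instrument. Ramp at 5 rad/s and several rates from 0.2 to 2 °C/min, reloading each time because associations dissolve slowly. Take the G′ upturn only from the slow rates that agree, and compare the display with a thermocouple in the solution.

Label that limit a pre-gel onset. It suits your purpose, since elasticity can start building while the solution is still clear and has yet to gel.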